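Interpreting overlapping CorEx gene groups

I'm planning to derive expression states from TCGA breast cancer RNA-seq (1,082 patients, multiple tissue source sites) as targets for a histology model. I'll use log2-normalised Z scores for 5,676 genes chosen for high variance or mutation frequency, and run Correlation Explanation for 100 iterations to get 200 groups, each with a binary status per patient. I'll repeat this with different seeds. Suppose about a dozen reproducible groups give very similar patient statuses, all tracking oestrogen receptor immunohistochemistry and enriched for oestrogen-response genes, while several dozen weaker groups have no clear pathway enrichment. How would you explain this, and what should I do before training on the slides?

The signal begins in a tissue piece containing tumour, stroma and immune cells. Collection and extraction can alter its RNA, so source site could create correlated genes. To explain the dozen groups, however, handling would have to reproduce both oestrogen-response enrichment and agreement with a separate protein assay. That is unlikely, since receptor status is among the largest sources of breast cancer expression variation. Site effects are more plausible among the weak groups.

Variance filtering then retains many oestrogen-associated genes, and Z scoring discards their absolute effect sizes. CorEx is asked for 200 binary factors, but one binary factor cannot capture a broad, graded programme. Several factors can therefore divide its genes or mark slightly different thresholds, yielding nearly identical patient statuses. Spare factors pick up minor biology, technical variation or noise. Binarisation finally discards the gradation, leaving borderline patients with uncertain labels.

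The likeliest explanation is one real oestrogen receptor, or luminal versus basal, axis represented about a dozen times. Before training, align the arbitrary label directions, cluster groups by patient status, and merge these groups or choose a representative. Confirm that total correlation has plateaued by 100 iterations. Keep weaker groups only if they recur across seeds and patient resampling and are not explained by site, batch or RNA quality; missing enrichment alone does not disqualify them. Hold out whole sites when evaluating the slide model, because staining can reveal origin, and count success on the dozen as one finding, benchmarked against predicting receptor status alone.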